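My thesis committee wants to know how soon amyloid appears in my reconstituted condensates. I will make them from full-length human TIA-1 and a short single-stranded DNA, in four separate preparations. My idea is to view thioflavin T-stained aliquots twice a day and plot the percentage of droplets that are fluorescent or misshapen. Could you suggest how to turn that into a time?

These droplets are fluorescent as soon as they form, and they look no brighter or less round as the sample develops amyloid. Your fluorescent percentage would start high and your misshapen percentage would stay low, so neither would date the fibrils.

Put each preparation in a fluorescence plate reader and follow the entire sample from mixing. Run dye with DNA as a blank. If possible, add the variant missing residues 336–360, whose droplets stain but which makes no detectable fibrils.

Once a trace has risen well clear of those controls and flattened, find when it completed half its climb. Treat two phases separately if you see them. Then compare fresh and aged aliquots by negative-stain electron microscopy, turning to another assay if the grids and traces conflict. Keep some droplet pictures at fixed, unsaturated settings simply to show their appearance.

With a bulk rise and new fibrils in hand, tell your committee that the samples form amyloid, and give the mean half-time and its spread across the four preparations.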